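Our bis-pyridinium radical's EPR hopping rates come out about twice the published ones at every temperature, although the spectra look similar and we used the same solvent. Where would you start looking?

I'd start with the definition of the rate constant. For two equivalent sites, some programs and papers use the one-way hopping rate k, while others use the sum of the forward and reverse rates, 2k, or its inverse as a lifetime. That gives exactly your symptom, with similar spectra and a constant factor of two.

The quickest test is to simulate one published spectrum in your program with their couplings, width and rate. If you need to double their rate to reproduce their figure, it's the convention. To check your own program, simulate a simple two-line exchange in the slow limit, where each line should gain k/π in full width at half height, in hertz, for a one-way rate k.

If the definitions agree, I'd check these in order:

- Compare intrinsic line widths. In fast exchange, the rate varies inversely with the excess broadening, so assuming too large a width inflates it. Confusing Lorentzian peak-to-peak and half-height widths introduces a factor of 1.73. A width taken from the monomer can also be too large if it hides unresolved proton couplings, because hopping averages those too. To see whether that matters here, put those protons into the exchange model, refit the monomer's residual width and compare the rates.
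- Compare the hyperfine inputs, which should be the localized values, about twice the averaged splittings. The fast-exchange rate scales with their square.
- Match the counterion, concentration and any electrolyte, since ion pairing can really slow hopping, though it would usually change the slope too.

If it is the convention, convert the rates and state your definition. The activation energy is unaffected, and only the prefactor changes.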